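**An arbor with little syt::GFP can still make output synapses**

In larval Drosophila CCAP neurons, the midline arbors of the ventral ganglion show strong DenMark and little or no syt::GFP, the pattern usually read as pure input. Yet they make output synapses with small clear vesicles, as well as receiving inputs. Peptide-rich fibres in the same animal label brightly with syt::GFP, so bright puncta elsewhere do not validate the negative result. Calling such an arbor input-only drops real outputs from the circuit.

Keep this in mind whenever you assign polarity to peptidergic neurons from fluorescent markers. The warning sign is a branch with little peptide, where faint syt::GFP is your only evidence against output.

In these cells, syt::GFP closely matches peptide staining. The vesicle marker nsyb::GFP labels more of the midline arbors, often where peptide is absent, and that extra signal likely comes from clear vesicles. One possible explanation for the difference is that syt::GFP goes mainly to the dense-core vesicles that hold peptide. Alternatively, it could simply give a weaker signal.

Before calling an arbor input-only, cross your driver separately to nsyb::GFP and syt::GFP, and stain both for GFP and peptide under identical conditions. Compare the disputed arbor with a peptide-rich branch in each animal. If nsyb::GFP labels peptide-free stretches that syt::GFP misses, treat the arbor as a candidate output site.

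This comparison is workable but does not settle whether synapses are present. Peptide-free nsyb::GFP also occurs along primary neurites, probably from vesicles in transit. Conversely, even nsyb::GFP labels the midline arbors weakly and incompletely, so two blank vesicle markers mean output is undetected, not absent.

Immunogold electron microscopy can confirm an output. Look for clustered clear vesicles or a dense bar opposite a postsynaptic thickening, without requiring a T-bar. If your peptide antibody fails there, expressing CAPA peptide and detecting it with anti-PRXamide at 1:1000 works, provided you can distinguish native CAPA projections. Peptide labeling identifies few profiles in peptide-poor arbors, so it can establish that outputs exist there but not how many. If electron microscopy is impractical, try an active-zone reporter first, though it needs validating in your cells.

The mismatch is established for this cell class's thoracic and abdominal midline arbors, though not for their finest, DenMark-only tips. In its lateral fibres, the markers agree with electron microscopy, and in its brain arbors, nsyb::GFP shows nothing beyond the peptide pattern. Whether other peptidergic neurons share the problem is uncertain, so run the comparison there too.

If your conclusion depends on a branch having no output, add nsyb::GFP and peptide staining, then check for synapses. With syt::GFP as your only vesicle marker, report output as unresolved.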